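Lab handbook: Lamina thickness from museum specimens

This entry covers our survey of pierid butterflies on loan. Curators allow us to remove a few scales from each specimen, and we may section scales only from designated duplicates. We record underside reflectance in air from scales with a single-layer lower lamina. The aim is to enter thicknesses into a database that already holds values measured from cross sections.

1. Fit thickness using an index of 1.56, but hold the entry. Lamina spectra typically lie 40–80 nm redward of section-based calculations, which inflates fitted values.
2. Provisionally subtract 20–25 nm, because correcting for tilt or metal coating will not close this gap.
3. Section and measure duplicates of several thicknesses, and substitute their mean fitted-minus-sectioned difference. The starting figure comes from nymphalids, and findings vary between laboratories.
4. Confirm the correction on unused duplicates before entering values, since it must work beyond the calibration set.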